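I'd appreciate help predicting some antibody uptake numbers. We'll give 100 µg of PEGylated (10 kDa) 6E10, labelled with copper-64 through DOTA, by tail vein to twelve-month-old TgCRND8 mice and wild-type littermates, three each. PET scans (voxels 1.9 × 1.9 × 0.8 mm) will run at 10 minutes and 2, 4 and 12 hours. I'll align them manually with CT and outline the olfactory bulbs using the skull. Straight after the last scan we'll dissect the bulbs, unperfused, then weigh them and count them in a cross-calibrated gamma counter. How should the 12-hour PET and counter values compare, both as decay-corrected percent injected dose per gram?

After injection, a PEGylated antibody circulates for many hours. It gradually enters tissues with permeable vessels, such as nasal mucosa and skull marrow, but very little crosses the blood-brain barrier. At 12 hours, most of the label in the bulbs is therefore still in their small blood volume. As rough estimates, blood might hold 15 to 25 %ID/g and the unperfused bulbs 0.5 to 1 %ID/g, while the surrounding tissues hold several %ID/g.

The main risk is that PET cannot separate these compartments. Each bulb is only about 2 mm across, approximately one voxel in plane, and the scanner's blur extends further. Small structures read low when they are hotter than their surroundings, but these are colder. Signal will spill in from the nasal turbinates, marrow, venous sinuses and orbital tissues. An accurate skull outline cannot remove it, and manual alignment error can add more. If just a third of the region's signal were drawn from tissue at 4 %ID/g, bulbs truly at 0.7 would read about 1.8. That degree of mixing is quite plausible here.

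Dissection also changes the sample, because some blood drains away and surface vessels are left behind. Omitting perfusion preserves much of the vascular signal, so this is probably the smaller effect, but it lowers the counter value and widens the gap. Cross-calibration and decay correction fix neither effect.

The 12-hour PET values should therefore exceed the counter values in both genotypes, roughly by twofold to severalfold, with the exact factor requiring measurement. The shared background will also tend to compress any transgenic-to-wild-type ratio on PET. The counter should serve as the measure of bulb activity, with blood and adjacent nasal tissue also counted to assess the vascular contribution and spill-in.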